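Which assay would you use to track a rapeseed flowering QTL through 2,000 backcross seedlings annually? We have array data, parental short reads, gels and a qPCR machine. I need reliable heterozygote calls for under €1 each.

I'd use KASP, or the similar PACE chemistry, read on your qPCR machine. It calls heterozygotes well and usually costs about €0.20 to €0.50 per reaction in small volumes, leaving room for plastics and a crude extraction. Check that your machine reads FAM and HEX, ideally with ROX.

1. Choose three or four polymorphic array SNPs on each side of the QTL, aiming to keep one close marker per flank. Avoid blocks where one parent has almost no reads or a run of failures in the unfiltered array data. That segment may be lost, even if one SNP calls cleanly, probably by reading the homoeologue. A subgenome-specific assay there would score heterozygotes as the intact parent.
2. Use the parental reads to exclude variants under the primers, and anchor the common primer's 3′ end on a base that distinguishes the A and C subgenomes. Amplifying both copies squeezes the clusters together.
3. Test both parents, the F1 and about 40 backcross seedlings, using your intended extraction. Alkaline leaf lysate diluted five to tenfold often suffices.
4. Run 5 µl reactions in 384 wells, or 10 µl in 96. Use 94°C for 15 minutes, ten touchdown cycles from 61 to 55°C, then 26 to 35 cycles at 55°C, and read below 40°C.
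5. Include parents, F1 and water on every plate.

If two markers strain the budget, run the second only on carriers of the first. Where SNPs won't cluster, a subgenome-specific indel of 20 to 50 bp on 3% agarose is cheap but laborious. Outsourcing may be better if your €1 must cover labour.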